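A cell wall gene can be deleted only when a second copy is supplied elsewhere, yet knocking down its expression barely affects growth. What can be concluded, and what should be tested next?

The gene may well be essential under those conditions, with cells needing much less product than they normally make. Many wall enzymes are present in excess, so a partial knockdown can leave enough for growth. The other main possibility is that the knockdown barely worked. Less often, a mutant can grow once established but cannot be recovered on the selection medium, as with murG in Kitasatospora viridifaciens, which has a backup enzyme.

Measure the remaining transcript by RT-qPCR, or preferably the protein by western blot. If repression is weak, try two or three new guides near the start of the gene, assuming you use CRISPRi. If it is strong, look for shape defects and sensitivity to sublethal wall antibiotics. In a filamentous actinomycete with a possible backup, also retry the deletion on high-sucrose medium such as LPMA, then test confirmed mutants on routine agar.

The decisive test is to make a tightly inducible copy the only copy, wash out the inducer and follow growth for many generations, adding a degradation tag if the protein persists. Check that the rescuing fragment carries only this gene, since a neighbor could be the essential one.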